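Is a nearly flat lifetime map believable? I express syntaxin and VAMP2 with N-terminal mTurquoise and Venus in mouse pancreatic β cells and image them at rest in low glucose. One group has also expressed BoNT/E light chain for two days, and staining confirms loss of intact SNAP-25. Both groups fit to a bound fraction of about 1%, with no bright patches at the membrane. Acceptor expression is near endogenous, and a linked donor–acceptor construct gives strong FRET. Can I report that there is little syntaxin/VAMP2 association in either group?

FRET between N-terminal SNARE tags reports the proximity of two proteins, whether or not they belong to a complex that can drive fusion. That matters in presynaptic boutons, where cleaving the third SNARE clears the post-fusion complexes but leaves roughly 15% binding between the labelled pair. The active zone probably holds them together. A flat map from silenced boutons would therefore deserve a second look.

Your recordings come from resting β cells, which lack that preassembled bouton pool. Binding to VAMP2 in these cells is normally below about 2%, so there is no sizeable signal to persist after cleavage. Your straightforward reading is right.

Fit both groups with the same two-exponential model, allowing for incomplete decay between pulses, and take the normalised fast amplitude as the bound fraction. Compare it with donor-only cells analysed identically, and give the variation between preparations. Your linked construct already shows that the instrument can detect FRET. Report little or no detectable association at rest in either group, without trying to interpret tiny differences so close to background.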